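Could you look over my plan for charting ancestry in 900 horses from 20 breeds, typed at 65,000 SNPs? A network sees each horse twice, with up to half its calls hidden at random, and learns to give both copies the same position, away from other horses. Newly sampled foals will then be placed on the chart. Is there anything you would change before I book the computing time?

Make allele flipping your main alteration. Hiding calls alone can roughly quadruple misclassification of new horses, possibly because the exact remaining calls identify individuals. Hiding more will not help.

For each copy in every batch, draw a probability uniformly from 0 to 0.99, unrealistic as that seems. With that probability per marker, change 0 or 2 to 1, and 1 to either 0 or 2 equally. Leave these changes unflagged, then hide calls at an independently drawn rate. The evidence is limited, so compare both recipes on held-out horses.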